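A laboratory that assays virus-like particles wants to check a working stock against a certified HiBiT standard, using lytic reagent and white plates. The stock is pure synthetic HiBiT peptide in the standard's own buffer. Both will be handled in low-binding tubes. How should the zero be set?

Peptide loss on plastic is the familiar concern, but the tubes minimise it. The more interesting question is what a blank leaves out. When a control omits a whole agent, anything accompanying the feature of interest gets credited to that feature. In prime editing, merely bringing the enzyme to a gene can lower its protein, which a non-targeting guide never reveals. Likewise, untagged MMLV/VSV-G particles give lytic signal that buffer misses, inflating estimates of their tagged contents.

That error needs accompanying material, and this stock has none. Take away the tag and only buffer remains, so buffer is already the matched control. Read it beside dilutions of stock and standard, subtract it from every well, and take the concentration from the linear part of the curve.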